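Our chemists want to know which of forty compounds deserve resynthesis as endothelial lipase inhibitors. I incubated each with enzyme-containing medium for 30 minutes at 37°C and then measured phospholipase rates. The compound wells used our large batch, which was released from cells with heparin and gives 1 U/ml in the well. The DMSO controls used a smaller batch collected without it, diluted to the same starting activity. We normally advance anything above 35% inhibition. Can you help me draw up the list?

Hold the list until you have DMSO controls from the large batch. Soluble endothelial lipase can decay about 1.7 times faster in 1 U/ml heparin at 37°C. Two batches that start equal can therefore differ by around 40% after your incubation, enough for an inert compound to qualify.

1. Rerun compounds and vehicle controls on the same plate, using one enzyme batch and identical heparin and DMSO concentrations.
2. Keep the plate cold during setup, warm all wells for the same 30 minutes, and read at room temperature.
3. From blank-subtracted linear slopes, calculate inhibition as 1 − (compound rate / matched vehicle rate). Advance compounds that reproducibly exceed 0.35.
4. Confirm that vehicle wells remain comfortably above background, since only about a quarter of their starting activity may survive. If necessary, shorten the incubation for every well.

Do not patch the old results with a fixed correction factor, because the size of this effect rests on little evidence. You can measure it by following your smaller batch over an hour with and without added heparin.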